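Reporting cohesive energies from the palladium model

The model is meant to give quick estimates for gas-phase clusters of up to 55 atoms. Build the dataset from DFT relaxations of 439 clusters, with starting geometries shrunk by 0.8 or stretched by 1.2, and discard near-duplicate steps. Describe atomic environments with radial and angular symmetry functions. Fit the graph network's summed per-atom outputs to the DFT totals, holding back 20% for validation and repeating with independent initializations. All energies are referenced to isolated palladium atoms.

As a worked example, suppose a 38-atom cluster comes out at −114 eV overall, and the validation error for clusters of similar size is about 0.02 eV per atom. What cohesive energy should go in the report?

Let's follow the energy from DFT to the report. We start with a cluster total and subtract the energy of the isolated atoms, leaving the binding energy. Could some atomic contribution be left behind or removed twice? That would shift every per-atom value without showing up in validation. But all our energies share the isolated-atom zero, and palladium's closed-shell 4d¹⁰ ground state makes that reference comparatively simple. Dividing 114 by 38 gives 3.0 eV, sensibly below the bulk value of about 3.9 eV for a cluster with most of its atoms on the surface. Nothing suggests an offset.

Next, the geometries pass through relaxation. Shrinking and stretching put a lot of strain energy into the early steps, but each step is labelled with its own energy, so that teaches the model about strain without adding it to a relaxed cluster. The network then divides the energy among atoms. That division isn't unique, but we use only the sum, which is what was fitted, so nothing is lost. Our result belongs to the geometry we supplied, which needn't be the global minimum.

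Then we reach validation. If we split by frame, relatives from one relaxation can land on both sides, even after removing near-duplicates. That could make 0.02 eV per atom optimistic for an unfamiliar structure, and holding out whole relaxations would measure by how much. Still, even tripling the error gives just 2% of our value, and 38 atoms is within the intended size range. This qualifies the error bar without shifting the estimate.

We report a cohesive energy of 3.00 eV per atom for this Pd₃₈ structure, taking binding as positive, with a typical validation error of about 0.02 eV per atom, or roughly 0.8 eV on the 114 eV total. We name the functional, since that error is relative to DFT, and make no further atomic subtraction.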